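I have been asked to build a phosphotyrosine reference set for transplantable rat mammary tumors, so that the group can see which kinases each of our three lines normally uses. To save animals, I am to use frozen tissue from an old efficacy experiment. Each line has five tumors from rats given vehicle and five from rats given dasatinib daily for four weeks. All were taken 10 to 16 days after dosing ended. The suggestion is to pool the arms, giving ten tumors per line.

Half of these rats had four weeks of repeated dosing. Dasatinib leaves plasma within hours, but in xenografts a long course can leave Src family kinases, their substrates and other targets underphosphorylated for one to three weeks. Pooling could make those pathways look naturally quiet. I will build the reference from vehicle tumors and analyze the others expecting a decrease.

1. I will retrieve tumor sizes and days since dosing, and confirm immediate freezing, since ischemia alters phosphotyrosine.
2. I will label peptides with isobaric tags and enrich with phosphotyrosine antibodies, then metal affinity. Loading corrections will come from channel medians of the immunoprecipitation supernatant. Centering the phosphopeptides could hide a broad loss and falsely justify pooling.
3. Within each line, I will calculate log2(treated intensity / mean vehicle intensity) per site, then test across lines with Benjamini–Hochberg correction and check that all three agree in direction.
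4. I will look for Src family sites falling together with tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, and run kinase enrichment on the decreased phosphoproteins.
5. I will check that DDR1 and ephrin receptors fall too, and that size, protein abundance or immune content does not explain the pattern. Tumors given an unrelated drug, if we have any, should look different.

I cannot admit a treated tumor to the reference because it was regrowing or had an ordinary transcriptome. Suppression can coexist with either.

The evidence for persistence is narrow and comes from xenografts on one regimen, so my own ratios must tell me whether it occurs in these rats and how strongly. Separating retained drug from a lasting tissue change would take tumor drug measurements and timed collections. For now, the reference gets five tumors per line.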